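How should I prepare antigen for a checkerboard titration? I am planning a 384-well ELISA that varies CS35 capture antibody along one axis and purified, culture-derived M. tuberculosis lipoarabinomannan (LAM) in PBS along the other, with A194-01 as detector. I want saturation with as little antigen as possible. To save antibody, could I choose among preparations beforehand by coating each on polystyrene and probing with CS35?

That shortcut would steer you away from the preparation you want. Deacylated LAM gives far less CS35 signal when coated on polystyrene, yet saturates your sandwich at around 8- to 10-fold lower concentration than native LAM.

Put the LAM in 0.25 N NaOH, beginning with two hours at 37 °C, then neutralize and desalt it. Include a mock-treated control adjusted to the same recovered carbohydrate. Skip the direct-coating screen, compare the two on CS35-coated wells, and use deacylated LAM for the checkerboard.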